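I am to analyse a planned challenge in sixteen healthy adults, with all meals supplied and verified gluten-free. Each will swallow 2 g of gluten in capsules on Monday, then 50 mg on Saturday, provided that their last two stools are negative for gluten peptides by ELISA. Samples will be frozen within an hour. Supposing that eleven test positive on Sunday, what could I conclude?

Stray dietary gluten is the obvious worry, but the verified meals largely cover that. I am less easy about reading two successive inputs through one signal, with only a silence to separate them. Anything that leaves the body in fits and starts can fall silent before it is gone, and its return gets credited to whatever came next.

Stool gluten behaves this way, possibly because some is retained in the gut or spread unevenly. Sunday is just six days after the large dose, so eleven of sixteen could overstate how well we detect the small one.

Peptides from 2 g can return after several negative days, a week or more on, at concentrations like those from a fresh 50 mg. I would have to enter all eleven as "indeterminate, possible carryover", and say that the design cannot isolate the second dose. I'll propose giving 50 mg first and 2 g about four days later. Beforehand, everyone needs negative stools and more than a week off their normal diet, so I'll ask for a fortnight, a cautious though untested margin.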